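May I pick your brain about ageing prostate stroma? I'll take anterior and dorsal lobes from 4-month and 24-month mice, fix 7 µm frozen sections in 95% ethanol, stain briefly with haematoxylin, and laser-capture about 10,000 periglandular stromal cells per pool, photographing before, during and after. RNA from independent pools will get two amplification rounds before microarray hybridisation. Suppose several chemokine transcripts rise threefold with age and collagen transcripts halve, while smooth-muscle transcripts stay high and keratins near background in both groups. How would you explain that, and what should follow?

My first thought is about geometry. Laser capture works best on sizeable, distinct patches of cells, whereas mouse periglandular stroma is a thin sleeve against RNA-rich epithelium. Could I be reading a changing mixture? To halve collagen transcripts by dilution, epithelium would have to supply about half the RNA in the old pools. Keratins would then be conspicuous and smooth-muscle transcripts would fall too. Neither happens, and the photographs provide a separate check. A trace of epithelium would need extraordinary chemokine expression to produce the rise, so I don't favour contamination.

I also wonder about two amplification rounds, which favour the 3′ ends of transcripts and are sensitive to RNA quality. However, each transcript is compared with itself across ages, so most bias is shared. It would take a substantial age-related difference in degradation to generate these changes, and preserved smooth-muscle signals alongside coherent shifts in opposite directions make that unlikely.

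Then I ask which stromal cells are responsible. Old prostate can accumulate macrophages and lymphocytes, and a modest number could contribute appreciably to chemokine RNA, though they would hardly halve collagen by dilution. That would still be a real change in the stroma, but I couldn't yet attribute it to fibroblasts or call it senescence.

I would read the result as genuine ageing of the stromal compartment, with more inflammatory signalling and lower collagen gene expression. Next I would confirm the leading transcripts by qPCR on unamplified RNA from fresh captures, and localise the chemokines by in situ hybridisation alongside CD45, smooth-muscle and fibroblast markers. I would add p16 and other senescence markers to explore the cause. Finally, I would examine collagen content and organisation directly, because the protein is long-lived and halving its mRNA need not reduce the amount present.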